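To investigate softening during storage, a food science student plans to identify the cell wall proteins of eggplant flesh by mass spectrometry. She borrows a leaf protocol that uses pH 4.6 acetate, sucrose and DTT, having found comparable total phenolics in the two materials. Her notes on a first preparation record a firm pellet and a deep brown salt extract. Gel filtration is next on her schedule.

Question 1. Do the phenolic assay and the planned cleanup justify carrying on?

They do not. Deep browning points to oxidized phenolics, which can become attached to proteins and obstruct their analysis. A total says nothing about where phenolics sit or how readily enzymes oxidize them. Pigment bound to protein travels with it through a sizing column.

Question 2. What should she do differently?

She should take fresh flesh and protect it before cutting or blending. Her buffer needs 10 mM tris(2-carboxyethyl)phosphine (TCEP), 20 mM DTT and protease inhibitors, all newly added, plus around 1% polyvinylpolypyrrolidone. She must then return it to pH 4.6, because TCEP hydrochloride acidifies it. DTT is almost entirely in its unreactive, protonated form at this pH, while TCEP still functions.

Question 3. How will she know whether the change suits eggplant?

She must test it, since the evidence comes from the liverwort Marchantia and the mechanism is unconfirmed. She can divide one fruit between the old and new buffers, looking for markedly less color and cleanly resolved SDS-PAGE bands, and repeat this before scaling up.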